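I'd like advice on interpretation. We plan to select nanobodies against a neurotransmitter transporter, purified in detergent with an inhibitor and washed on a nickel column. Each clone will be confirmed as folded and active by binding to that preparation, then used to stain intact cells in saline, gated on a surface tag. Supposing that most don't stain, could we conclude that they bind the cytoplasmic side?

People will first ask whether the nanobodies are simply misfolded, but your binding check excludes that. The weak point is that your two assays differ in the target's surroundings as well as in which side is exposed. Where nearby molecules complete or stabilise a binding site, their absence can produce a convincing false negative. In yeast interaction tests, proteins shorn of their membrane anchors can miss partners that they bind when whole, possibly because the anchor forms part of the contact.

For you, the absent neighbour could be the inhibitor, and you would then place outer epitopes on the inside. Nanobodies against washed, supposedly empty GPCRs can need a ligand before they bind the outside of cells, often the purification ligand. Whether transporters behave this way needs testing, but your negatives alone couldn't establish the side.

Stain every clone with vehicle, that exact inhibitor, a substrate and two unrelated inhibitors. Preincubate for 30 minutes at 4°C, and hold each compound near 100 times its Kd through washing and acquisition, with matched transporter-negative controls. A drug-dependent extracellular binder should then appear on intact cells. Call a clone cytoplasmic only if it fails throughout and binds specifically after permeabilization.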